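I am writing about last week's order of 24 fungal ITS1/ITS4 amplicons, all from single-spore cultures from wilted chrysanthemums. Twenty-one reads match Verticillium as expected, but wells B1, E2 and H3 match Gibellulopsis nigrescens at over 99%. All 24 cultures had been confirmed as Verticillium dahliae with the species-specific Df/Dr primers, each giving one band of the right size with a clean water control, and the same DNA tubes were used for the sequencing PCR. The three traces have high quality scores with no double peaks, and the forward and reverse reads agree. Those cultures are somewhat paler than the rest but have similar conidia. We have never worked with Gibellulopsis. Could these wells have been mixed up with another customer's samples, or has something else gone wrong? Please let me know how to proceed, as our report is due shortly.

Those three cultures are most likely Gibellulopsis nigrescens, which can give the same 490 bp Df/Dr band as V. dahliae, so trust the clean sequences over the band. A sample mix-up would not explain why the same three are paler. This species was formerly called Verticillium nigrescens, has similar conidia and occurs on chrysanthemum, so it is easily isolated unknowingly.

The possible causes, likeliest first, are:

- The primers cross-reacted, which a water control cannot reveal. This may depend on reaction conditions, so repeat Df/Dr with diluted DNA and an annealing gradient, alongside known V. dahliae. A band that persists can still be a cross-reaction.
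- The tubes contain a trace of V. dahliae DNA, enough for specific PCR but too little to show in the reads. Fresh extracts should then lose the band.
- Samples were swapped. Fresh extracts would then sequence as Verticillium.

Please examine the oldest plates under a microscope today. V. dahliae forms black, multicellular microsclerotia, whereas G. nigrescens forms brown chlamydospores, singly or in short chains. Then re-extract the three with an extraction blank and submit new ITS amplicons. If the new reads conflict with the first reads or the microscopy, repeat the single-spore isolation and sequence actin or TEF1.

For your report, I would list the three as "provisionally G. nigrescens by ITS sequencing", noting the conflicting PCR. List the other 21 as V. dahliae if their reads group with authenticated references and an A1f/A1r PCR excludes V. longisporum, which can share the same ITS. Until then, call them presumptive. Keep the three paler cultures, as you would need an inoculation test to say whether they contributed to the wilt.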